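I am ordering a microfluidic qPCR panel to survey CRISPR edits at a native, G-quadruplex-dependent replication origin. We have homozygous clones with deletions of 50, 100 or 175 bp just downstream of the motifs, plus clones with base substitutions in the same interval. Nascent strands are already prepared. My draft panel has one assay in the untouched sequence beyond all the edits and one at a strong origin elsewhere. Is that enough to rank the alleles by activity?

It suits the substitutions, which preserve spacing, but the deletions need their own assays. Each brings your common target closer to the motifs, and thus to a different point on the nascent strand peak. Whatever the instrument, a move below 200 bp can alter signal around twofold, so your ranking could simply follow deletion length.

Define zero as the last required motif's 3′ end and count downstream on the G-rich strand. Choose a midpoint distance that gives a unique amplicon in every allele, such as 330 bp. In unedited coordinates, order assays centred at 330, 380, 430 and 505 bp. These put the unedited allele and the three deletions, respectively, at 330 bp. Allow about 20 bp of mismatch.

Load each clone's genomic DNA for calibration, normalise to your reference origin with copy number accounted for, and add a background assay about 5 kb away.

Support for the twofold figure is narrow, so map the slope at your locus. Run every assay on at least two independent clones per allele and plot against actual distance. Rank alleles by consistent differences at matched distances, withholding judgement where the peak relocates or spreads.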